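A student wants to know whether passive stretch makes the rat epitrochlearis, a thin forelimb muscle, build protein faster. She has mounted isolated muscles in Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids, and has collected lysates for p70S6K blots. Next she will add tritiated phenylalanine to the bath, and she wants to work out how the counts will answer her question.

Protein gains label as ribosomes incorporate phenylalanine, so A = rate × B × t, where A is cpm/mg protein, B is medium cpm/nmol phenylalanine, and t is hours. Hence rate = A/(B × t).

That rate depends on both the signal and the bath's ability to support translation. Blots report only the signal. In mouse extensor digitorum longus, her buffer can permit mTOR activation without detectably faster synthesis, whereas high-glucose DMEM supports both.

She should therefore start with DMEM. Because the evidence is limited and from mice, she must confirm that stretch raises incorporation itself in epitrochlearis.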